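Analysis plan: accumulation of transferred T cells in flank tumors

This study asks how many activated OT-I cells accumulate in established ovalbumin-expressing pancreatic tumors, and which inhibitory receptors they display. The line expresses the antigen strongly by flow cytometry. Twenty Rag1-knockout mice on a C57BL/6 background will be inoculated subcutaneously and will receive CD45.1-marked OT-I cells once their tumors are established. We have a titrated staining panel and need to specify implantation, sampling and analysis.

Strongly antigenic grafts can stall or disappear in immunocompetent mice because host CD8 cells attack soon after inoculation. In that setting, a single dose of depleting anti-CD8 on day 0 can allow establishment. These hosts lack Rag1 and have no mature T or B cells, so that response is absent. The OT-I cells arrive only after the tumors have formed. We will implant in the ordinary way, without depletion.

1. Confirm that the cultures are viable and free of mycoplasma. Inject 2.5 million cells into one flank of each mouse, using the same preparation throughout.

2. Measure tumors three times weekly, calculating volume as length multiplied by width squared, divided by two. Report the fraction of inoculated mice that develop tumors. If take is poor, review cell handling and injection technique.

3. When tumors reach 50 to 100 cubic millimeters, randomize mice to OT-I cells or vehicle, balancing tumor size. Give each OT-I recipient the same number of identically activated cells intravenously.

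4. Continue measurements with the operator blinded to allocation. Harvest seven days after transfer, or sooner if a humane endpoint is reached, and record every early removal.

5. Weigh and dissociate each tumor. Stain for viability, CD45.1, CD8, PD-1, LAG-3 and CD39, and add counting beads. Use tumors from vehicle recipients to check background in the donor gate.

6. Calculate donor cells per gram by dividing the bead-corrected count by the mass of tumor represented in the stained sample. Stimulate a separate aliquot with cognate peptide and measure interferon gamma against an unstimulated control, since inhibitory receptors alone do not establish loss of function.

7. Treat each mouse as one observation. Plot individual counts and marker frequencies, and report group estimates with confidence intervals. Conclusions will apply to transferred cells in lymphocyte-deficient hosts, whose behavior may differ from that of an endogenous response.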